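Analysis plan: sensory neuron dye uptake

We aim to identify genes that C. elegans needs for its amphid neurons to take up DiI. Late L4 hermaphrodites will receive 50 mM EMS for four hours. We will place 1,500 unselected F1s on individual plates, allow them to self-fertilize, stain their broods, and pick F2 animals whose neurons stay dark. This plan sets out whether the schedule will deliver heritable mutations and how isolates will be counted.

Mutant F2s arise when an F1 passes a fixed mutation through its germline. EMS damage can take several divisions to become fixed, so late treatment can produce apparently mosaic F1s that look mutant but transmit nothing. Screens that pick dominant mutants by F1 phenotype should therefore treat parents at about L2. We pick in the F2, after transmission has already happened, so late L4 treatment stands. We will single each dark animal, stain its progeny to confirm the defect, and count at most one line per F1 plate.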